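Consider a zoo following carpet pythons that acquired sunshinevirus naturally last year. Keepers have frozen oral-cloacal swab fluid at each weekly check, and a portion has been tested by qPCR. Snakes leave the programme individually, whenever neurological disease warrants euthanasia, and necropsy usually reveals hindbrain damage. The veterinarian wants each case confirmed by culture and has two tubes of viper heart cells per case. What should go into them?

The answer follows from how each observation arises.

1. A lesion records injury accumulated over months, whereas a culture requires infectious virus at the moment of sampling. The two can therefore disagree. In these long infections, damaged brain is a poor source of isolates. Immune-mediated injury might explain this, but that is untested.
2. A swab captures one day's shedding, which persists but fluctuates. With loads L1 to Ln on record, you can choose max(L1, …, Ln), which is never below the final load. Within one assay, that means the lowest Cq. Because qPCR counts RNA, it ranks candidates without guaranteeing growth.
3. Swabs also collect bacteria and fungi, most of which a 0.45 µm filter retains while letting virus through.
4. Necropsy offers only one date, and among the organs, liver and kidney are the likeliest to yield virus.

Tube one therefore receives the highest-load swab, vortexed, clarified and filtered, in antibacterial and antifungal medium. Tube two receives clarified homogenate of pooled liver and kidney. Passage weekly beside uninfected controls, checking for syncytia and testing supernatants by qPCR. Part of the swab's advantage comes from step 2, so a lone terminal swab may do less well.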